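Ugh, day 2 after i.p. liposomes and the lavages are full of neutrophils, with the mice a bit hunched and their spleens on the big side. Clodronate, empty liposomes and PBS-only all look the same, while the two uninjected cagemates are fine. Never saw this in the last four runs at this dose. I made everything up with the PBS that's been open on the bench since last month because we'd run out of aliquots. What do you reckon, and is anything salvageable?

My bet is that the bench PBS is contaminated with bacteria or endotoxin. Every injected group got it, the uninjected cagemates are fine, and it's what changed. Clodronate can draw in neutrophils, but that wouldn't explain the PBS-only mice. A contaminated shared needle or syringe is the runner-up.

Get the vet to see any remaining mice today, since this could be peritonitis, and cull any that reach your humane endpoints. Plate the PBS and some lavage fluid on blood agar at 37°C and room temperature, and check a cytospin for bacteria. No growth doesn't clear the bottle, so keep some for an LAL endotoxin test. If both are clean, look at the injection kit and technique.

I'd write off the biology, because inflammation itself makes resident macrophages vanish from the lavage, leaving you no valid baseline. The samples are still useful for setting up neutrophil and monocyte gates. The liposome stocks should be fine unless that PBS, or a needle that touched it, went into them, in which case bin them.

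Repeat in new mice with unopened, endotoxin-tested PBS and a fresh needle and syringe each. First, give two mice the new PBS and two the empty liposomes, then lavage at 48 hours to confirm you're back to normal.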